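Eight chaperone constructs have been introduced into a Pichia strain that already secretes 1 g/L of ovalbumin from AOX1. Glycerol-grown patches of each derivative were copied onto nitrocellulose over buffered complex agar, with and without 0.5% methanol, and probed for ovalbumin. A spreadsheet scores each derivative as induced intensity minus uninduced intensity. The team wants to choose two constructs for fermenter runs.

The parent already makes a gram per liter, enough that its methanol-free patch may be fully stained. Follow what that does to the score.

Each intensity is background plus a saturating function, g, of captured protein. If induction deposits an amount A, and an uninduced patch deposits a small fraction r of that, the score is g(A) − g(rA). For a weak secretor, g(rA) is negligible, and color emerges over roughly 0.05–0.2% methanol. As A grows, g(A) reaches its ceiling while g(rA) keeps climbing. The score then falls toward zero, so the best construct could rank last.

Support for full uninduced staining is sparse, and derepression with saturation is only its likely cause, so inspect the raw methanol-free intensities. Drop the subtraction and establish background with an empty-vector strain. This still cannot separate saturated patches. To rank them, induce the parent and derivatives at matched density and Western blot twofold dilutions of their supernatants. Multiply band intensities within the linear range by their dilution factors, and advance the two highest producers.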